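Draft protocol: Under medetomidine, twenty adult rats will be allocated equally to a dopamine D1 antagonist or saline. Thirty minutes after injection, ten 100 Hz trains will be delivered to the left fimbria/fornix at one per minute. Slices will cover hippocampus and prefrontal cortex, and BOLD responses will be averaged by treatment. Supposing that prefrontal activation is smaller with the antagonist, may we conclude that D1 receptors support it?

Comments: The inference reads a lower mean as a reduction in the typical animal. Yet wherever there are two ways of responding, a mean can fall with neither of them changing, merely because the weaker one is better represented.

Your stimulation yields a drawn-out first hippocampal response in roughly half of sessions, probably through afterdischarges. These sessions remain different many trains later, with stronger hippocampal but sometimes weaker prefrontal activation. If the antagonist group draws more of them by luck, you could assign dopamine a role that it doesn't have. The conclusion needs these additions.

1. Normalize hippocampal traces to their starting baseline, without filtering away sustained signal.
2. Conceal treatment and classify sessions by first-response recovery time, placing the cutoff between the two clusters if both appear.
3. Give the prefrontal data the same labels, and average trains five to ten per rat as percent change from the preceding 12 seconds.
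4. Compare antagonist with saline within class. If only the prolonged class is large enough, confine the claim to it.
5. Present class counts and the pooled comparison too, since the antagonist may affect which class a rat enters.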